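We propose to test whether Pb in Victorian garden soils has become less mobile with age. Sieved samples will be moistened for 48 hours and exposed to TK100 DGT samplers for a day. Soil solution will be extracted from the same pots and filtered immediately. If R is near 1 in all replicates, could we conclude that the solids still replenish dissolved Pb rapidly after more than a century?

Reviewers often question whether the solution value belongs to the soil that was sampled, but using the same pots answers that. My objection is that the collector is chemically active. Where a measurement supplies its own releasing agent, a firmly held store can look freely available.

Here the agent is acid, given off by TK100 as it binds cations. It probably desorbs Pb, and R can be about three to ten times the Chelex value. An R near 1 is thus compatible with a native value near 0.2, and you could dismiss ageing in soils whose resupply is actually slow.

As drafted, you could claim only an upper bound. Add Chelex samplers under identical conditions and make their R the test of your hypothesis. A Chelex value near 1 would support rapid replenishment, whereas one near 0.2 would indicate limited resupply, whatever TK100 shows. Reserve TK100 for any Sr or isotope work.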